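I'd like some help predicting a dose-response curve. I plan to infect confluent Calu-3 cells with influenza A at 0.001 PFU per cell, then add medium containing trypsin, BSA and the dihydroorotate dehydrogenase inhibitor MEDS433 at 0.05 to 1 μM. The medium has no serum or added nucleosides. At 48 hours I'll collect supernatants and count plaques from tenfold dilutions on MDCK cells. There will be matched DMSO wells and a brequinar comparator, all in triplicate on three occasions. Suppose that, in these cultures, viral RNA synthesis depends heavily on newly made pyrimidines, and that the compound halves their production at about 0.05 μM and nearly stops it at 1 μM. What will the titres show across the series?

I'll start inside a Calu-3 cell as the drug arrives. It still holds its UTP and CTP, so if it is one of the roughly one in a thousand infected, viral RNA synthesis can begin. Over the next few hours, those pools shrink as consumption outruns supply. The first round of infection may partly escape, but cells reached in later rounds have already spent many hours short of pyrimidines. With no serum or added nucleosides, they have little to salvage beyond recycled RNA. Trypsin allows several rounds in 48 hours, so even a modest loss per round compounds.

Is that cell still healthy enough for a low titre to mean antiviral activity? I could imagine two days of starvation killing it and lowering yield that way. However, a confluent, serum-free cell is making little DNA and needs far fewer new nucleotides than a dividing one, whereas the virus demands a rapid burst of RNA synthesis. I'd expect slowed metabolism and arrest, with the monolayer largely intact. Losing a fifth of the cells would barely register on a log scale, and explaining a hundredfold drop would take widespread damage. That seems unlikely, and uninfected treated wells read for viability would check it.

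I also wonder about drug travelling with the virions onto MDCK cells. A thousandfold dilution leaves at most 1 nM, and removing the inoculum lowers that further, so carryover should hardly affect the counts.

I therefore expect titres to fall progressively with dose, reflecting real inhibition of replication. As rough estimates, yield should be half the DMSO value or somewhat less at 0.05 μM, about tenfold or more down at a few tenths of a micromolar, and at least a hundredfold down at 1 μM. Brequinar should act in the same direction. Since your lowest dose may already pass the halfway point, I'd add 0.005 and 0.015 μM to define the top of the curve.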